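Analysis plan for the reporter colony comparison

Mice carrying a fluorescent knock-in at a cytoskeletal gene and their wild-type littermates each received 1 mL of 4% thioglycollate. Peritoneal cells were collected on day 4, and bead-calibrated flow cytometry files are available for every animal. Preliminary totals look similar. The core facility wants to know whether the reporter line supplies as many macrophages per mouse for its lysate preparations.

Similar late counts can mislead when they are taken as evidence of normal motility, because slower recruitment may be balanced by slower departure. That claim would require a four-hour LPS exit challenge and a transwell assay. Here the facility is asking how many cells it can harvest. The day-4 count measures that quantity directly, whatever rates produced it, so the ordinary comparison will be used.

1. The outcome will be the absolute number of live F4/80-positive macrophages recovered, with eosinophils gated out. Each mouse will contribute one value.
2. Failed lavages will be identified by technical criteria, without knowledge of genotype.
3. Natural-log counts will be compared using Welch's method. The difference and its confidence limits will be exponentiated to give the reporter-to-wild-type yield ratio.
4. Before this analysis, the facility will specify the lowest acceptable ratio. The line will be judged adequate if the lower confidence limit exceeds it. An interval spanning that threshold will be considered inconclusive.

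No further animals or assays are planned, and the conclusion will be worded as day-4 macrophage yield.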